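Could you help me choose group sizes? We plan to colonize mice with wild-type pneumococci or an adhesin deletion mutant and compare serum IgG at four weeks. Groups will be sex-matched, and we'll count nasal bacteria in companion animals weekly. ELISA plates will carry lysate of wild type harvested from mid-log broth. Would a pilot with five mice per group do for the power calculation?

Unequal exposure is the usual objection, but your nasal counts will reveal that. My concern is that the pilot uses bacteria grown one way to detect antibodies raised against bacteria living another way. Cells change their proteins with their circumstances, and an assay misses antibodies whose targets are scarce on the plate. If the groups differ in those antibodies, extra animals will do little good.

Your mice will meet aggregates and biofilms, while your wells will hold free-floating cells. The pilot could therefore shrink the effect, leading you to order far too many mice or abandon the gene.

Carriage sera react more strongly with biofilm lysate than with broth lysate, probably because the antigens match better, provided the coating strain forms good biofilms. Check your wild type with crystal violet. Then grow it undisturbed in polystyrene dishes for 24 hours, wash twice, and lyse the adherent layer exactly as you do the broth cells. Coat each lysate at 2 µg/mL and test every pilot serum, with naive controls, on both. Estimate the difference and variance on each coating before fixing your group sizes.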